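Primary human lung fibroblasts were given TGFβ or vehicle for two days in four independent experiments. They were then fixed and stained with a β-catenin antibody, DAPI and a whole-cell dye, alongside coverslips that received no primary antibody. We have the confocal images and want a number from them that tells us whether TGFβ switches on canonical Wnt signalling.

Divide each cell's nuclear signal by its own cytoplasmic signal, after subtracting background from both. The reason follows from how brightness arises.

Let A be the cell's overall β-catenin abundance, n and c the relative concentrations in nucleus and cytoplasm, and k the staining and imaging gain. With backgrounds Bn and Bc from the no-primary cells, the measured means are:

N = kAn + Bn

C = kAc + Bc

N rises whenever A does, and TGFβ can raise A without activating Wnt transcription. Subtracting and dividing removes both A and k:

**R = (N − Bn) / (C − Bc) = n/c**

Doubling β-catenin everywhere therefore doubles the corrected nuclear signal but leaves R unchanged.

Summarise R within each experiment and compare TGFβ with its paired vehicle. Increases in both N and R support activation. Brighter compartments with a flat or lower R mean accumulation without nuclear enrichment.

The algebra cannot guarantee the biology, for which evidence is limited and differs between laboratories. Verify that APC knockdown raises R in your cells, and test your conclusion against AXIN2 expression.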